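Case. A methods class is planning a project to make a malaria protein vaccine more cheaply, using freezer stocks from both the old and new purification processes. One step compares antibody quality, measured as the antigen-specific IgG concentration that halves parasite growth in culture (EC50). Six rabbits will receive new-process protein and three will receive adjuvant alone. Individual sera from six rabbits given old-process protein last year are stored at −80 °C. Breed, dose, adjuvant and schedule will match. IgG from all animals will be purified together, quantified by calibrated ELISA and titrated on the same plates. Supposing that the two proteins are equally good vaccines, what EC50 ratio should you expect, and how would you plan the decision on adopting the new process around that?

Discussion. Equally good vaccines should give an EC50 ratio near one, provided that the rabbits are otherwise comparable. The question is whether this design can attribute the observed ratio to the process.

Decay during storage is a weak concern, since IgG generally keeps well at −80 °C. Joint purification, calibrated ELISA and shared plates remove most assay differences, while the adjuvant-only animals reveal nonspecific inhibition.

None of these measures reaches back to the immunisation. All old-process rabbits belong to one year and all new-process rabbits to another. Matching breed and schedule does not match litters, infection history, adjuvant lot or formulation day. Expressing potency per unit of specific IgG removes differences in quantity, but affinity and the share of antibody directed at inhibitory epitopes can still vary between cohorts. Equal proteins could therefore give a ratio away from one, and an inferior protein in a better-responding cohort could give exactly one. The size and direction of this shift are unknown, and variation among six cohort mates cannot estimate it. Nor can adjuvant-only rabbits, which have no antigen-specific EC50.

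Old-process protein is available in the freezer, so the ambiguity is avoidable. Assuming that stock remains intact, twelve rabbits should be randomised between the two proteins and immunised together, alongside the controls. Last year's sera then serve as a reference for drift between cohorts.

The decision should use the new-to-old ratio of geometric mean EC50 values, with each rabbit counted once. For illustration, a 1.5-fold standard deviation between animals would give a 95 percent interval extending about 1.7-fold either way. Six per group could thus plausibly exclude a twofold loss, but rarely a small one.

The expected ratio is one for the concurrent comparison, with good confidence, and only loosely one against the stored sera. The new process should pass this step if the upper confidence limit falls below a margin chosen beforehand, such as two. An interval crossing that margin is inconclusive, and a pass supports adoption on antibody quality only.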